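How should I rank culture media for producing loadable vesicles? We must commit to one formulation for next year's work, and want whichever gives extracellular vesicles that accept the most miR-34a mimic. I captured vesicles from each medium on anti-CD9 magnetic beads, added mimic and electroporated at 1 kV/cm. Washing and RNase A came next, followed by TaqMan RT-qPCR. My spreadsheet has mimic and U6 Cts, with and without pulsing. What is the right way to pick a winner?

**Best answer:** The natural first move is to sort by pulsed-to-unpulsed ratio. Unfortunately, antibody beads hold on to mimic even through RNase treatment. Your ratio is approximately (loaded + background)/background, so you may be ranking bead stickiness. Extra enzyme achieves little, and extra washes cost vesicles. Redo the measurement as follows, treating step 2 as essential.

1. Take up the washed vesicle-bead complexes in roughly half your final volume of electroporation buffer.
2. **Block with poly(A) carrier RNA at 25 µg/mL for 5 minutes at room temperature.** It can stay in for stem-loop TaqMan, but assays using poly(A) tailing need a compatibility check.
3. Add the rest of the buffer, followed by mimic to 10 ng/µL.
4. Check buffer alone for arcing, then test 0, 1 and 3 kV/cm using short pulses. Expect the highest to load most. It requires 600 V in a 0.2 cm cuvette.
5. Move samples promptly into 5 mM EDTA to limit aggregation, and chill on ice for 45 minutes.
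6. Wash once on the magnet with 200 µg/mL RNase A in Tris-EDTA. Rotate in a fresh portion for 20 minutes at room temperature.
7. Optionally, freeze in that solution at −20 °C for three days to cut background further. You may lose about half your U6, so compare fresh and frozen halves first.
8. Extract, assay and compute E_mimic^ΔCt_mimic / E_U6^ΔCt_U6. Here E is fold amplification per cycle and ΔCt is unpulsed minus pulsed. Compare only samples blocked and stored alike.

Before ranking, make sure blocking reduces unpulsed signal and enrichment grows with field. Run vesicle-free beads normalised to a spike-in, remembering that they exaggerate adsorption. Use detergent plus nuclease to distinguish enclosed RNA from resistant aggregates.

Support for these settings is limited to one cell line, bead and cargo. Elution and functional delivery are untested, so try both before committing for a year.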